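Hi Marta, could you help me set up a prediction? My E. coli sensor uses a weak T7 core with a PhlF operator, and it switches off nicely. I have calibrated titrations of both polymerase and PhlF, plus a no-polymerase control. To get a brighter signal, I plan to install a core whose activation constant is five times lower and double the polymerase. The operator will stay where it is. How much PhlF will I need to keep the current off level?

Extra PhlF probably cannot preserve it. Leak at saturating repressor scales with drive, x = T/K_A, or polymerase level over activation constant. Your changes raise drive tenfold, so expect about ten times the leak above background.

Calculate δ = (floor − β)/x from your existing PhlF plateau, using the no-polymerase reading as β. Then predict output at PhlF level R with

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Fit α and m to the polymerase titration and K_R and n to the PhlF titration. Keep drive below (acceptable off level − β)/δ, and verify the new floor experimentally.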